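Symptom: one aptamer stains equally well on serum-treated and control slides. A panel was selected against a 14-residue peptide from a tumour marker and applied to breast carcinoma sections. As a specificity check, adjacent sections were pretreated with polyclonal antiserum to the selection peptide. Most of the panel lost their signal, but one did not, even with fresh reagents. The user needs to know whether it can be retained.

Possible causes: The aptamer binds another molecule, or it binds a stretch of the peptide that the antibodies leave bare. Polyclonal does not mean complete coverage, as the response can focus on seven or eight residues. Repeating the block cannot distinguish these causes. How often coverage is incomplete is unknown, so test your own serum.

Check for simultaneous binding: Prepare antiserum-coated protein A beads with and without peptide (3 µM, one hour). Wash three times to remove free peptide, apply aptamer (1 µM, one hour), and wash three more times. Elute using 0.15 M NaOH and neutralise with equimolar HCl. Count copies by real-time PCR and divide the peptide value by the no-peptide value. Enrichment supports a second epitope, provided a blocked panel member remains near background. Pre-immune beads will expose nonspecific peptide sticking.

Check the section: Mix 250 nM aptamer with 50 times as much recombinant marker, in molar terms, before and throughout staining. The signal should weaken, while that of an aptamer against an unrelated protein should not. Verify capture of the native marker from homogenate by pull-down and antibody blot.

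Action: Retain the aptamer when the results agree, reporting binding consistent with an uncovered epitope. Other tissue targets are not ruled out. Failure despite working controls favours off-target binding.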